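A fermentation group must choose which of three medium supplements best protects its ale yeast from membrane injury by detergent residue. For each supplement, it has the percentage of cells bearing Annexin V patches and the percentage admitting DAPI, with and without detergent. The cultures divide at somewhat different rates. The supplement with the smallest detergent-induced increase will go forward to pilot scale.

Let s be the fraction with stained bud scars and w the fraction with wound patches. Assuming independence, the patched fraction is s + w(1 − s). Even perfect background subtraction leaves w(1 − s), so supplements yielding more scarred mothers look falsely protective.

Therefore, rank by w directly. Co-stain with Calcofluor white, discard patches on chitin rings, and keep those on chitin spots. Scar evidence is thin, so inspect controls.

Dye uptake reflects wounds that stay open, apparently a minority. Confirm wounding by blocking calcium-dependent resealing with 20 mM EGTA, including EGTA-only controls.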